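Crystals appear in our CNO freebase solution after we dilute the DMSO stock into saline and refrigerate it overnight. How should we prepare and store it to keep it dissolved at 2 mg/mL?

Make the working solution fresh on the day and keep it at room temperature. CNO freebase can come out of mostly aqueous solutions on standing, and refrigeration encourages that, so the overnight step is the likeliest cause.

1. Dissolve the powder at 20 mg/mL in dry DMSO. Vortex and, if needed, warm briefly to 37 °C until completely clear, since leftover particles seed crystals.
2. Store single-use aliquots at −20 °C, tightly capped and protected from light, for up to about a month. Thaw them fully before opening, because DMSO absorbs moisture.
3. On the dosing day, warm sterile saline to about 37 °C and slowly add one part stock to nine parts saline while mixing. For example, 100 µL plus 900 µL gives 2 mg/mL in 10% DMSO. Check that your protocol allows that much DMSO, and match it in the vehicle controls.
4. Keep it dark and off ice, use it within a few hours, and inspect it against a light before drawing each dose.

Before the next experiment, leave a small test batch on the bench for the length of a session. If it stays clear, cold storage was the problem. If it clouds immediately, suspect incompletely dissolved stock or poor mixing. If crystals grow slowly, drop to 1 mg/mL and double the injection volume, provided your route allows it.

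If you need 2 mg/mL reliably or want to avoid DMSO, switch to CNO dihydrochloride, which dissolves directly in saline and is the easier long-term choice. Use about 2.4 mg/mL to match 2 mg/mL of freebase, adjusting for the molecular weight on your batch certificate. Check the pH, since the salt is acidic, and still prepare it fresh.

Discard the batch that crystallized. Filtering out crystals removes drug and leaves an unknown concentration, and any animals already injected from it may have been underdosed, so flag those sessions.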